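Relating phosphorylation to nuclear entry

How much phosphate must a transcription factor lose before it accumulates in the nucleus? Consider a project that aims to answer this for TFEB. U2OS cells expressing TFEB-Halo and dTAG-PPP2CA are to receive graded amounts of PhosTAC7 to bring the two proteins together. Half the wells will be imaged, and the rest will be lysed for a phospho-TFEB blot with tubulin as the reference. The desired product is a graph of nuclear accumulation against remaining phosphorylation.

Such a graph is only as good as its horizontal axis. A phospho-band reflects both how much protein is present and what share of it is phosphorylated, and the proposed treatment changes the first of these. Rising doses of PhosTAC7, or of the other chloroalkane bridge HDPIC, deplete TFEB-Halo in these cells. Neither gives the downward gel shift characteristic of dephosphorylated TFEB. Because tubulin corrects only for the amount of lysate loaded, an axis labelled "remaining phosphorylation" might really show remaining protein.

Begin by replacing the recruitment system. Express TFEB-dTAG with bromoTAG-PPP2CA, and join them with BDPIC, a non-covalent bridge that does dephosphorylate overexpressed TFEB. Include vehicle and the working condition of 100 nM for two hours in the series. Give identical treatments to cells expressing the inactive H118Q form of the tagged phosphatase.

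Next, blot each sample for both phospho-TFEB and total TFEB. Measure the total across every band and any smear, and look for faster migration. Divide the phospho-signal by this total, then express the quotient relative to vehicle. If both signals were to halve, for example, the result would be one, correctly showing an unchanged phosphorylated fraction. A shift or a reduced quotient belongs to the recruited enzyme only if it needs both the compound and active PPP2CA.

When adapting the design to another protein, bear in mind that depletion has not been established for other Halo fusions. Test the pairing in cells that have the tagged target but no tagged phosphatase, giving vehicle or the highest planned dose for the planned time. Compare total target against a loading control on one blot, where a drop reveals loss independent of recruitment. A pairing that preserves its target and passes the enzyme control can stay.

For the TFEB graph, image the BDPIC-treated cells and plot their nuclear signal against the phospho-to-total quotient.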